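**When the method damages the material**

A rising signal for reduced heme looks like evidence of active yeast. Yet when heme is washed off the cells with 40% pyridine, the solvent itself drives the reading up, probably by making them leak reducing substances. A brief wash at 10% gives steadier readings.

The general difficulty is that a customary strength, inherited from a procedure in which the cells' health did not matter, may be excessive when it does.

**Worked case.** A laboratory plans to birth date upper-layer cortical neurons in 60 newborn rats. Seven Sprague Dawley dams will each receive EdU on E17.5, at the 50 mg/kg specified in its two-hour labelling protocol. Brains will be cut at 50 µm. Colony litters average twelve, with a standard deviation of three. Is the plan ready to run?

An exposure chosen for hours is being extended to days, and injury too slow to matter in the first setting can accumulate in the second. Like the pyridine, EdU is there only to make a measurement possible, and like the yeast, the embryos must withstand it. Here, however, harm means fewer specimens, so the expected 84 pups may be an overestimate.

A single dose above roughly 25 mg/kg can reduce rat litter size, probably because labelled cells suffer as they continue dividing. The size of the loss is uncertain, and late injection is no assurance of protection.

The dose should therefore change before the order does. Use 25 mg/kg, which labels clearly and has little effect on litters. Seven dams then provide a reasonable margin. Check the earliest births against colony records, and move toward 10 mg/kg if they are few but brightly labelled.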